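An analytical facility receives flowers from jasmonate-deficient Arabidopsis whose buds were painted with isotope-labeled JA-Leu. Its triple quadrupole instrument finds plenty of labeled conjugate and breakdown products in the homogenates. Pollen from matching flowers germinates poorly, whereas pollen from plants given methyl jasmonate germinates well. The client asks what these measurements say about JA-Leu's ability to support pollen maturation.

A homogenate reports a sum:

Total = surface residue + other tissues + anthers.

A large total therefore allows an empty anther. Below saturation, roughly:

Response ≈ activity × amount reaching anthers while responsive.

No response can mean that either factor is near zero. Volatile methyl jasmonate travels differently, so it cannot fix the second factor. Testing delivery requires a conjugate of known activity, JA-Ile, which generally fails when applied externally. That barrier is only inferred, so paint JA-Ile identically. Unless it reproducibly rescues, report JA-Leu as undetermined and change the delivery or readout.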